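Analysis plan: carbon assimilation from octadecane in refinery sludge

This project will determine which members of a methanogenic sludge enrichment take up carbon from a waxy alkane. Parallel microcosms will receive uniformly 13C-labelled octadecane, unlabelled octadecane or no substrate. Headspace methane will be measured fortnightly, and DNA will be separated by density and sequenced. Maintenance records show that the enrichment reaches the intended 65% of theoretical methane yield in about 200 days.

Each treatment will be harvested when it reaches 65% conversion, irrespective of incubation time. Conversion will be calculated as moles of methane above the substrate-free control, divided by 13.75 times the moles of octadecane added.

A common endpoint will not be assumed, because growth on fully labelled long-chain alkanes can lag by weeks to months despite small kinetic isotope effects. Stopping everything on day 200 could confound labelling with growth stage and recover insufficient heavy DNA. The sparse evidence concerns hexadecane, so our two methane curves will establish whether octadecane behaves likewise. Up to 400 days will be budgeted for labelled microcosms.

Should monitoring become unavailable, single unlabelled microcosms will be collected on days 180, 200 and 230. Labelled microcosms will follow over a broader window, on days 210, 280 and 340. Methane or residual octadecane will be measured before extraction.

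Taxa will be assessed for heavy-fraction enrichment against the control nearest in conversion. Samples that have reached the methane plateau will be flagged for possible cross-feeding.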